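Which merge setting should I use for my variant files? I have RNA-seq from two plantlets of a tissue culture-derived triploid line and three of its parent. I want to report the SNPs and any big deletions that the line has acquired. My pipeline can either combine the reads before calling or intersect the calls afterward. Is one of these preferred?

Intersect for point markers, ideally after adding a third plantlet from another batch. For big deletions, use neither setting.

Your two plantlets may descend from different cell lineages or mixtures of them. Suppose one has a deletion and the other is intact. Intersection drops it, even if nearly every other plant in the line has it. Combining equal reads averages allele fractions of zero and 1/3 into 1/6, which passes for heterozygous.

Instead, take well-covered sites that are heterozygous in all three parental samples and make one chromosome plot per derived plantlet. Flag stretches where neighboring genes lose alleles, wholly or partly, beyond what you see between parental samples. Remaining heterozygous sites should approach 1/2 if one copy is gone. Keep stretches found in either plantlet.

Then Sanger sequence a couple of sites per stretch from genomic DNA, covering dozens of plants, several organs and the parent. A reduced peak counts as a lead, since chimeric tissue retains some of the allele. Check copy number by digital PCR before reporting a deletion.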